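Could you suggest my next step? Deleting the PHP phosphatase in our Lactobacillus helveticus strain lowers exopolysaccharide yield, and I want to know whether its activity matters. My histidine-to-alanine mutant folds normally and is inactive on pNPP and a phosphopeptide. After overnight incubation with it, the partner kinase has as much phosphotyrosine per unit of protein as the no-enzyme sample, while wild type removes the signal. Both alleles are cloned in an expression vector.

Go ahead and complement the deletion with the mutant you have, alongside wild type and empty vector. Rescue can mislead when a mutant has been judged only on artificial substrates, because it may still dephosphorylate its real partner. Yours left the kinase itself phosphorylated overnight under conditions where wild type worked, so that concern does not apply.

Measure yield, phosphatase abundance, and kinase phosphorylation in the cells. If yield recovers while the kinase remains hyperphosphorylated, a noncatalytic role is supported. If only wild type rescues despite comparable abundance, production probably requires catalysis.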